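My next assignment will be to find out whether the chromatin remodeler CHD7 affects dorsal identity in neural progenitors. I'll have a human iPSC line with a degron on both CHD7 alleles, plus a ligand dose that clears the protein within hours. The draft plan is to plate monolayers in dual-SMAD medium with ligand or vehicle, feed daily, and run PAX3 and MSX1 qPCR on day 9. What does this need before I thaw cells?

It needs an arm that starts earlier. Clearance within hours makes dosing at plating look sufficient, but a fast degrader of a chromatin remodeler can miss a fate change in neural induction when it is started with the cue, even if dosing never stops. I don't know that this applies to CHD7 or this line, so I'll let my own cultures set the schedule.

1. I'll prepare three matched groups: vehicle throughout, ligand from day −1, and ligand from day 0.

2. Twenty-four hours before induction, the early group gets ligand in maintenance medium. The other two get vehicle.

3. On day 0, I'll save RNA and lysate from each group before plating. Then I'll plate all three at the same density in induction medium, with ligand in both treated groups.

4. I'll renew medium and ligand or vehicle daily, so that the treated groups differ only in that first day.

5. On day 9, I'll measure PAX3 and MSX1 relative to vehicle and keep another set of lysates.

If the early start gives the stronger response, I'll keep it. I'll also test the day 0 RNA for ZIC1, SOX21 and FEZF1, to see whether pretreatment nudges the cells toward neuroectoderm before they meet the cue. Normal OCT4 and NANOG wouldn't answer that, since neural transcripts can rise while pluripotency factors barely move.

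If both starts give the same clear response, I can drop the extra day for this qPCR readout.

If neither responds, I'll blot the lysates to confirm that CHD7 was lost in these cultures before interpreting the negative.

Should cells be too scarce for three groups, the day 0 start is the one to cut. In that case I'll pretreat for 24 hours, dose throughout induction, and compare with matched vehicle.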